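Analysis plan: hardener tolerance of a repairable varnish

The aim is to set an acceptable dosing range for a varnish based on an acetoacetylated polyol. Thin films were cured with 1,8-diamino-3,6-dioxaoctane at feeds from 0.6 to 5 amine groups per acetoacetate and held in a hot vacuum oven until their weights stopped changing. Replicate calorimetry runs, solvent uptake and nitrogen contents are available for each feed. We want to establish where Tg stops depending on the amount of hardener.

These data arise as amines condense with acetoacetates to form vinylogous urethanes. Below stoichiometry, more diamine makes more bridges and raises Tg. Above it, many molecules initially attach at one end, but transamination converts those pendant groups into bridges as vacuum removes the liberated diamine.

That recovery can fail if the free end readily cyclizes onto its own enamine, as 1,3-diaminopropane appears to do in forming a six-membered aminal. Our hardener has eight atoms between its nitrogens, so the corresponding ring would have 8 + 3 = 11 members and is unfavorable. The standard plateau analysis therefore applies.

We will take midpoint Tg values from second heating scans and fit Tg = P − b × max(0, r₀ − r), where r is the feed ratio, r₀ the breakpoint, b the rising slope and P the plateau. We will inspect residuals and check that solvent uptake also levels off. The dosing range will begin at the upper confidence limit of r₀ and stay within the feeds tested.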